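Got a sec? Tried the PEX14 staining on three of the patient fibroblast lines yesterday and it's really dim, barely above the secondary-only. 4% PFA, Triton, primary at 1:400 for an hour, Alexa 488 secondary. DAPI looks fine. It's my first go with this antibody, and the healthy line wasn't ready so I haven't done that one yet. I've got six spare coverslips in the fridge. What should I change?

I'd try the primary at 1:100 overnight at 4°C, since my best bet is simply too little antibody binding. PEX14 usually stains well after PFA and Triton, and most peroxisome biogenesis defects leave PEX14-positive membrane ghosts, so three dim lines suggest a technical problem. The exceptions are PEX3, PEX16, PEX19 or PEX14 defects, so check the genotypes, and that the antibody is validated for immunofluorescence.

Use three coverslips from one line, assuming they're fixed. Permeabilise with 0.2% Triton for ten minutes and block in 3% BSA. Give one 1:100 overnight, one 1:400 overnight, and one a trusted primary from the same host species, ideally against PMP70. Use the secondary at 1:500 for an hour, checking that it matches that host. Staining face down on 40 µl drops in a humid box saves antibody.

If the trusted primary is also dim, suspect the secondary or imaging settings and try a fresh secondary. If only PEX14 stays dim, fixation may be masking the epitope, so try cold methanol for five minutes on fresh cells, then another antibody. Judge it by cytoplasmic puncta at 63x, because ghosts can be sparse and easily missed at low power.

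Save the other three coverslips to run beside the healthy line or any normal human cells. You need that comparison before calling the dimness a phenotype.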